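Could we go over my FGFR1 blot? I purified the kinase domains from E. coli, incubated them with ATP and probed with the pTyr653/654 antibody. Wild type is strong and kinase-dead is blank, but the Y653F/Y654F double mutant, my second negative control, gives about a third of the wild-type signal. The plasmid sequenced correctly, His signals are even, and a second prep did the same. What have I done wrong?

You've probably done nothing wrong. The likeliest explanation is that the antibody also recognises other phosphotyrosines on FGFR1. Y653F/Y654F loses activation but retains basal activity, so at high concentration in E. coli or your reaction it can still phosphorylate sites such as Tyr583, Tyr585 and, if your construct includes them, Tyr463 and Tyr766. Your blank kinase-dead lane fits this, because that mutant loses autophosphorylation at every site.

To check, run all three proteins with and without lambda phosphatase treatment (30 minutes at 30 °C with 1 mM MnCl2), and probe duplicate blots with your antibody and a general phosphotyrosine antibody such as 4G10. If the double mutant lights up with both and phosphatase removes both signals, that's cross-reactivity. Include a wild-type dilution series, because a saturated wild-type band would make the mutant look stronger than it is.

For the repeat, load only 10 to 50 ng, dilute the primary three to five times further and shorten the ATP incubation to a few minutes, which favours the early Tyr653 site. Include a no-ATP lane, and if that's already positive, dephosphorylate first or co-express with PTP1B.

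Keep kinase-dead as your negative control and treat the double mutant as a test of antibody specificity. Don't subtract its signal from wild type, because the mutations also change kinase activity. If its signal persists, report the band as tyrosine autophosphorylation. To assign it to Tyr653/654, try another clone on the same three proteins or confirm the sites by mass spectrometry.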